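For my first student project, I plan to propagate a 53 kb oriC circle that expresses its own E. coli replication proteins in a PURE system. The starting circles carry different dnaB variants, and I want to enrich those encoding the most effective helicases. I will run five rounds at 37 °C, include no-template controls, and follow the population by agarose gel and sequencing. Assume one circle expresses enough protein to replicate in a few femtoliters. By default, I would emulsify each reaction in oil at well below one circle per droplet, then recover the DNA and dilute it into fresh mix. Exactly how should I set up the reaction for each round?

Your selection works only if each helicase copies the circle that encoded it. In a bulk reaction, DnaB would diffuse to other templates, and poor variants would replicate at the expense of good ones. Your emulsion prevents that. At an average of 0.1 circles per droplet, about 95% of occupied droplets hold just one, and the proteins should stay in the aqueous phase. Deletion circles that have lost essential genes also get little chance to borrow the missing proteins.

Isolation could leave the proteins too dilute, but you have specified that one circle suffices in a few femtoliters. That sets the droplet size, since a sphere 2 µm across holds about 4 fL, whereas one 20 µm across holds a thousand times more. With 4 fL droplets, an occupancy of 0.1 corresponds to about 40 pM DNA, or 1.4 ng/µL for your circle. A 20 µL reaction then contains roughly 500 million molecules, so sampling losses are unlikely to matter and amplified product should be visible on a gel.

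Proteins made before emulsification would be shared, but little is expressed in a cold mix. Those released when you break the emulsion are removed by DNA cleanup, so they won't help other variants in the next round. The DNA itself is more vulnerable during recovery, because a 53 kb circle can be nicked or sheared, and initiation at oriC needs supercoiling. That would cost you yield, but should not favor one dnaB variant over another, and ordinary large-plasmid handling limits it.

I see little risk in your default, so go ahead with it. Each round, assemble the mix on ice with about 40 pM circles, emulsify into droplets roughly 2 µm across, and incubate at 37 °C for a fixed time alongside your no-template control. Then chill, break the emulsion, gently purify the DNA, and dilute it back to 40 pM in fresh mix.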